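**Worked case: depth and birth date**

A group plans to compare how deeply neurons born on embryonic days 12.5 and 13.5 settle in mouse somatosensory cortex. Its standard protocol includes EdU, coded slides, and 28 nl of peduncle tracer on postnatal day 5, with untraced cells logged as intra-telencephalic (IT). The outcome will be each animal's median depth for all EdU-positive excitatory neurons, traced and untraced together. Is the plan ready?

Expectations might sway the measurements, but coding the slides prevents that.

The protocol does assume that a tool reaches all its targets. Escapers can overturn such work, as when fungal genes silenced in culture stay active in a host plant and the family is wrongly judged dispensable. They do harm, however, only if the answer depends on who was reached.

Small peduncle injections mainly label day 13.5 neurons and miss the non-callosal day 12.5 cohort, so the log will contain false IT entries. Ordering the births of the two classes would require saturating the corpus callosum before pruning.

This outcome pools both categories. Moving a neuron between them changes neither its birthday nor its depth, and leaves the median identical. The plan is ready: measure every EdU-positive excitatory neuron, and compare the pooled medians between birth dates.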